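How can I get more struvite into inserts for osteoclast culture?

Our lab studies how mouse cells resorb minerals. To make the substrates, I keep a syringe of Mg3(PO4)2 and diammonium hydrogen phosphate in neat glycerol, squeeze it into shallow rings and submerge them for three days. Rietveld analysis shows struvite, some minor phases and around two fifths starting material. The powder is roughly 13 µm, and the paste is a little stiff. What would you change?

Most people would reach for the mill, but that could leave your cells sitting on dittmarite with almost no struvite. Your paste gets its water from the bath, and fine particles probably slow its entry, even in shallow rings. Dittmarite needs only a sixth as much crystal water, so it takes over while conversion barely changes.

Keep the 13 µm powder and try soaking for seven days, which may add struvite without removing all the dittmarite. If stiffness really matters, swap up to a quarter of the Mg3(PO4)2 for 3–4 µm material, milled separately in ethanol and dried. Such a mixture can flow better than either size alone, although it costs some struvite. Hold the salt and glycerol proportions steady, and compare plateau syringe forces, both fresh and after storage.

Refine the patterns at both soaking times and convert weight fractions to moles. The reacted share is P/(P + 3R), where P totals struvite, dittmarite and newberyite, and R is leftover powder. This removes the distortion from bound water. Experience beyond one recipe is lacking, so check replicate inserts before seeding cells.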